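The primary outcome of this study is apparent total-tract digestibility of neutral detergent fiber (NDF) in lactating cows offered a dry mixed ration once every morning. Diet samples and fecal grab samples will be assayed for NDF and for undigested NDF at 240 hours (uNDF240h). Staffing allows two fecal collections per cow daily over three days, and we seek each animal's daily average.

We will sample 12 and 24 hours after feed delivery. Fecal uNDF240h tends to peak near hour 12 and be lowest from delivery through hour four, so either collection alone would bias digestibility, upward and downward respectively.

Each sample's digestibility (%) will be computed from dry-basis concentrations as 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]. We will average complete pairs within cow.

Because evidence for this schedule is sparse, several cows will also provide round-the-clock composites. Differences that consistently share one sign will prompt revised collection times.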